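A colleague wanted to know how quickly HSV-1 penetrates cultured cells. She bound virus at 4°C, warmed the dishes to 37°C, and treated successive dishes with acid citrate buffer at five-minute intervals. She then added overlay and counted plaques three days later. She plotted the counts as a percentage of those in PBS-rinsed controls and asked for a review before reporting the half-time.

Read the half-time where the curve reaches half its plateau, and report it with the variation among replicates. Her protocol is appropriate.

Cold binding falls short when bulk expression samples must each represent one stage, because much of the timing variation apparently develops after nuclear entry. That is when 39°C and a multiplicity near 20 help. Here, a plaque records that a virion escaped the acid by entering in time, regardless of when its genes turned on. She should keep 37°C and a dose that gives countable plaques.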